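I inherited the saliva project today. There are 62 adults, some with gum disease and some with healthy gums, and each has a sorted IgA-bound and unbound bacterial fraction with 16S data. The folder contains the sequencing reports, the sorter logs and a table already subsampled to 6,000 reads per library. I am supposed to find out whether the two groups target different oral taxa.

That tidy table hides something I need, which is how far apart each person's two libraries were originally. The gap can carry through subsampling into the IgA index and pass for a disease effect. I'll go back to the reports and record rel_depth = log2(bound reads / unbound reads).

My first plot will show that ratio by gum status and batch. If patients and controls hardly overlap, no regression will rescue the comparison, and I'll request resequencing.

Otherwise, I'll drop sparse taxa and compute −(log pos − log neg)/(log pos + log neg) from the bound and unbound proportions, each with a pseudocount. Too little is known to predict which way imbalance pushes this index, so I'll test it with a Euclidean PERMANOVA and plot individual taxa against it. Each taxon then gets index ~ gum_status + rel_depth + batch + age + sex, with false discovery correction and bootstrap intervals.

Could inflammation change coating enough to cause the imbalance itself? Possibly, so I'll compare the ratio with the logged cell counts and IgA+ percentages, and present both adjusted and unadjusted estimates.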